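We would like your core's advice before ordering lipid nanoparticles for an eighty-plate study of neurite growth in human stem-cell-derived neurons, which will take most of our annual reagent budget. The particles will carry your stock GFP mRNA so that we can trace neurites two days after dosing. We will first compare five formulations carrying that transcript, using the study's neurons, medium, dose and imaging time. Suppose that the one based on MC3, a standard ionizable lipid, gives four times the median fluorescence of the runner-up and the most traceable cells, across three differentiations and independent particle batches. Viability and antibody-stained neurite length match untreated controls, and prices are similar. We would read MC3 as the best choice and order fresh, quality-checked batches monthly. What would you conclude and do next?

The decision depends on whether anything that produced MC3's advantage would change between the comparison and the eighty plates.

Uptake is one candidate. MC3 particles are known to rely largely on apolipoprotein E and its receptors, so their ranking can shift with medium and cell type. Here, however, the comparison uses the study's own neurons, medium and dose, and any shortage of that protein is already reflected in the result. Cargo dependence falls away too, since the stock GFP transcript is the actual payload.

Timing could favour a formulation that peaks early and fades. Delivered mRNA typically declines over a day or so, while ordinary GFP has a half-life of roughly a day and takes hours to diffuse along a millimetre of neurite. Those rates are compatible with good filling at 48 hours, and the comparison measures that exact time anyway.

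Brightness might also be the wrong criterion. Four times the median signal could mean saturated cell bodies or so many labelled processes that they cannot be separated. Yet MC3 also gives the most traceable cells, which is what the study needs. Detector saturation would, if anything, understate its lead.

The most damaging possibility is that the lipid or heavy GFP expression alters growth. Viability alone would not exclude this, but antibody-stained neurite length matches untreated controls, testing the study's endpoint independently of GFP brightness. Each culture is read two days after dosing, so a longer study adds no cumulative exposure.

Finally, the lead could reflect a lucky preparation or erode during storage. A fourfold margin across three differentiations and independent particle batches makes luck unlikely, and fresh, quality-checked monthly supplies limit ageing. Even a batch giving half the usual signal would remain about twice as bright as the runner-up. Similar prices leave no economic reason to prefer a weaker formulation.

None of these objections survives the stated design. It can be concluded with high confidence that MC3 is the best of the five for this assay. The next step is to place the first monthly order and begin the study as planned.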